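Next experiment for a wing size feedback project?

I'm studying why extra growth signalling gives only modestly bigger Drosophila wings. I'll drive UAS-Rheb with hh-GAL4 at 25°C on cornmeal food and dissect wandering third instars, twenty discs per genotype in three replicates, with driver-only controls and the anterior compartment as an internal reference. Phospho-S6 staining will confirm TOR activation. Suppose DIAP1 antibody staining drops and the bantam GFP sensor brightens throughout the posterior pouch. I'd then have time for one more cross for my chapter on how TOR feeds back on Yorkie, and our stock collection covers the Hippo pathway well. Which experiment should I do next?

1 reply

Less DIAP1 and a brighter bantam sensor, meaning less bantam activity, would both fit reduced Yorkie output. The natural follow-up would be epistasis with warts or yorkie, but that depends on whether Rheb could produce both changes without affecting Yorkie at all.

Driver effects are covered by your driver-only discs, which also reveal any normal difference between compartments. Delayed development or variable staining should affect both halves of a disc, so the anterior reference largely handles those. Phospho-S6 will establish that TOR is active, though it says nothing about the route to either readout.

The difficulty is that both readouts are protein levels in cells whose protein metabolism you have deliberately altered. The sensor is constitutively transcribed GFP, and TOR promotes translation and cell growth, so it could brighten with bantam unchanged. DIAP1 is short-lived and is degraded in response to Hid and Reaper, so stress from excess growth signalling could lower it with transcription unchanged. Their agreement is suggestive, but each has a credible explanation that bypasses Yorkie, confined to exactly the same posterior cells. Epistasis wouldn't resolve this, because activating Yorkie would raise DIAP1 and bantam whichever explanation was right.

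I'd spend the cross on putting ex-lacZ into the hh-GAL4, UAS-Rheb background, comparing posterior to anterior nuclear signal against reporter-bearing driver controls. It reports transcription of a third Yorkie target, independently of DIAP1 turnover. It is also a protein readout, but a general rise in translation would push it up, whereas reduced Yorkie activity predicts a fall. A drop would therefore be good support for feedback, while an unchanged or higher signal would leave that claim unproven.

Co-stain those discs for cleaved Dcp-1 and measure away from dying cells, which also shows whether apoptosis might be limiting wing size. The feedback may well be real, but I'm fairly confident this is the cross your chapter most needs.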